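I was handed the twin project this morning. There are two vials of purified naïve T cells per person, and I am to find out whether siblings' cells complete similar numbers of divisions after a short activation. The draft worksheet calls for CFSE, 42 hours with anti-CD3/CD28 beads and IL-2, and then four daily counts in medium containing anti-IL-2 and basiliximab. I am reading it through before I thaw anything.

If I rushed ahead, I could mistake sampling noise for differences between twins. I need the late plateau, and by then blockade alone will have cost me much of the culture.

So I will put IL-2 back in with the blockers. After removing beads, washing twice, and counting, I will use 31.6 U/mL IL-2 with MQ1-17H12 anti-IL-2 at 5 µg/mL and basiliximab at 1 µg/mL. Exceeding the antibodies' capacity feels wrong, but this combination should preserve the cells while letting division stop on schedule. I must keep the basiliximab, because I cannot assume this works with CD25 available. Residual beta and gamma chain signaling might explain it, though that is unproven.

My readout will be the largest daily value of Σ(i × C_i)/ΣC_i, where C_i is the live count in generation i divided by 2^i.

The doses trace to one lab, so I will rehearse on spare donor cells, including antibodies-only and plain-medium wells. Compared with antibodies alone, I want larger late cohort totals, the same division wherever both are countable, and similar Myc loss. If I see additional division, I will cut the IL-2 before touching the twins' vials.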